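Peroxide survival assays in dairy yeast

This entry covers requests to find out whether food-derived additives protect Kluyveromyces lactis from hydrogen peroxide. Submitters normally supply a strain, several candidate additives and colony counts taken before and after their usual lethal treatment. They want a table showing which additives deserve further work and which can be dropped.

1. Run a twofold peroxide dilution series downward from the submitted dose, including zero. The usual treatment may be far stronger than necessary, and equally lethal doses need not be equally rescuable. Standardize growth phase, density, temperature and timing, since each affects sensitivity.
2. Adopt the lowest concentration at which killing levels off above the counting limit. This choice matters most, because overdosing can make good protectants look inert. Without a plateau, choose the weakest treatment that kills strongly.
3. Challenge cells with every additive at both the adopted and submitted concentrations. Repeating the harsh treatment alone would reproduce any false negatives. Include additive-only tubes to identify toxicity.
4. Score each additive as log10(surviving fraction with additive / surviving fraction without). Compare scores across concentrations with confidence intervals, because nonsignificance can conceal modest effects.
5. Measure residual peroxide, because its removal can mimic cellular protection.
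6. Drop nothing until both results are in. Masking can reach about a thousandfold in glucose-induced death of baker's yeast, but its extent here is unestablished, and the paired challenge is how we check.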